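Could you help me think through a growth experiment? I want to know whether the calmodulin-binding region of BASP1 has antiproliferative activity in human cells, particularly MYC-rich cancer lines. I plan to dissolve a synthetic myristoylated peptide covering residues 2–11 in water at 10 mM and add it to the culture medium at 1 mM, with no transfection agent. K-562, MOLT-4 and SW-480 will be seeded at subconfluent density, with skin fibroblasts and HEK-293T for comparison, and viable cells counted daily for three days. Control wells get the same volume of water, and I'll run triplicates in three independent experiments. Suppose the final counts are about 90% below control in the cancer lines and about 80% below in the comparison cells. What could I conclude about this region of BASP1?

Your water control accounts for diluting the medium by a tenth, but it cannot tell you which property of the added material reduced the counts. If the conclusion proved wrong, that is where I would look.

Residues 2–11 of BASP1 are rich in lysine, so myristoylation gives you a cationic head on a fourteen-carbon tail, which is essentially the architecture of a detergent. The charge draws it to cell surfaces and the tail inserts into the bilayer. To mislead you, it would only have to damage membranes at 1 mM, and lipopeptides of this kind often do so at roughly tens to hundreds of micromolar. Serum albumin will bind some, but 10% serum supplies only about 40 µM albumin. Nonspecific toxicity is therefore likely to be large enough to explain the whole effect. If the peptide is a trifluoroacetate salt, you would also add several millimolar counterion, although that is probably secondary.

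The comparison cells offer little reassurance. Survival of 10% versus 20% could reflect growth rate or membrane susceptibility, and viable counts do not separate arrest from killing. HEK-293T is also a transformed, rapidly dividing line, so it is a poor low-MYC reference.

You could conclude only that this lipopeptide preparation broadly reduces viable cell numbers at 1 mM, most likely through membrane toxicity. You could not attribute that to the BASP1 sequence, calmodulin binding or MYC. I would titrate from about 1 µM upward alongside a myristoylated scrambled peptide, a charge-matched myristoylated variant shown to bind calmodulin poorly, and the unmyristoylated sequence. Measure LDH release or propidium iodide entry within the first few hours. Inhibition by the native peptide at doses that leave membranes intact, and at which the myristoylated controls are inactive, would support a specific activity.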